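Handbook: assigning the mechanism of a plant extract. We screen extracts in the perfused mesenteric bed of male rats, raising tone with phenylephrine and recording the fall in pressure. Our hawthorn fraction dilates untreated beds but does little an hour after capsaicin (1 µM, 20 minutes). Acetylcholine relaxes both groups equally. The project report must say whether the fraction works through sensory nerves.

Test endothelial nitric oxide (NO) separately before crediting nerves. Capsaicin releases calcitonin gene-related peptide (CGRP), which can nearly abolish stimulated NO production within an hour. Acetylcholine still works because prostanoids compensate and hyperpolarization persists.

1. Perfuse companion beds with 10 µM indomethacin for 15 minutes and maintain it, because prostanoids hide the deficit.
2. Contract with 70 mM KCl, replacing equimolar sodium, to disable hyperpolarization. Give 100 nM acetylcholine for one minute, before capsaicin and at the extract's dosing time, alongside time-matched vehicle controls.
3. Apply the NO donor SNAP (300 nM, two minutes). Preserved donor relaxation with weakened acetylcholine relaxation locates the fault in the endothelium.
4. Test the extract at matched phenylephrine tone under indomethacin, with and without 100 µM nitro-L-arginine (at least 45 minutes). With both inhibitors present, subtract percentage relaxation after capsaicin from that after vehicle. A remaining difference supports nerves, since neither group makes NO.

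Until then, report "capsaicin-sensitive" dilation, mediated by either nerves or NO. The evidence comes from one laboratory, so check your own beds.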